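Purifying human UDP-glucose dehydrogenase from bacteria is supposed to give clean enzyme for kinetics. I read that it actually arrives with a bacterial mimic of its inhibitor attached, which survives dialysis and creates a lag that looks intrinsic. An alkaline borate wash removes it.

My other reading was on the human channel TRPM2, which calcium inactivates. It seems unable to recover in a standard calcium-free wash, probably because leftover traces keep it trapped. With a stronger calcium scavenger, it partly recovers. Each time, adding none of something gets mistaken for having none.

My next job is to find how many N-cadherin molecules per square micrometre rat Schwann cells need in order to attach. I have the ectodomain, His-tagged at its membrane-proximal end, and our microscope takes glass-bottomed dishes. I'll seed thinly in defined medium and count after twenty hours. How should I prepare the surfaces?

Would my blank really lack adhesive protein? Schwann cells make matrix, which could be my equivalent of the mimic or the leftover calcium. In chick sensory cultures, glass can sustain enough attachment to obscure a coated adhesion molecule, apparently through shed proteins. If that happens here, low doses will read high and I'll underestimate the requirement. It's only a suspicion for my cells, and other labs' findings are mixed, so I'll count cells on bare glass too.

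The enzyme needs cleaning once, whereas my cells could keep secreting, so I need a lasting barrier. I'll order gold-dot patterns with spacings of 30 to 140 nm and coat the exposed glass with polyethylene glycol (PEG). Nickel-NTA on the dots will hold the cadherin facing outward. Assuming one molecule per dot, that covers about 1,300 to 60 per µm². Before trusting any threshold, I'll require empty PEG-only dishes at twenty hours, and cells that stop at the pattern's edge.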